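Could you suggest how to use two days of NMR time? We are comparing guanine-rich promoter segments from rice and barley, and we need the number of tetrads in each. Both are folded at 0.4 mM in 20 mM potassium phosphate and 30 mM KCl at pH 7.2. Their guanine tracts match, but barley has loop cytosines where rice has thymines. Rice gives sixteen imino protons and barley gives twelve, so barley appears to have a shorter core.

The usual first move is to cool the barley sample and look for weak signals, but finding none would prove little. Its cytosines might pair against an outer tetrad, where reversible protonation can wipe out four iminos at neutral pH. That motion can survive cooling, so both cores could have four tetrads.

Spend the first day titrating both folded samples at 25 °C, stopping near pH 4.5, 5.0, 5.8, 6.5, 7.2, 8.3 and 9.4. Give priority to the points under 6, and do not anneal again. At every stop, use the aromatic signals to verify that the fold and conformer proportions persist. Otherwise the acidic answer won't apply at 7.2.

Take each sample's most complete spectrum and compute tetrads as A/(4a), with A the whole Hoogsteen imino integral of one conformer and a its mean resolved single-proton integral.

Spend the second day tracing each tetrad's H1–H8 NOE cycle at that pH. Nobody can promise a hidden layer, because the evidence for such losses is slim, but test for one before claiming a species difference.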